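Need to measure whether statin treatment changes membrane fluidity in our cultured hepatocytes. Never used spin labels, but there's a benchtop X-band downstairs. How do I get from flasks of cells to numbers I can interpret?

I'd label suspended cells with 5-doxyl stearic acid and compare the outer splitting of the spectrum between statin and vehicle. A larger splitting means more restricted chains, which is usually reported as lower fluidity. Practise on spare cells first, with the instrument's owner helping you tune.

Allow roughly 2 to 5 million cells per sample. Detach them gently, check viability and wash twice in serum-free buffer, because albumin binds the probe. Dry about 2 to 5 nmol of probe from ethanol in a glass tube, add the cells in 200 µL, and mix gently for 5 to 10 minutes at room temperature. Wash, draw the loose pellet into a 50 µL glass capillary and seal it. Use the least probe that gives a clean signal.

Start with a 100 G sweep centred on the signal, 1 to 1.5 G modulation and 5 to 10 mW, averaging for about five minutes. Hold the temperature constant, ideally at 37 °C, since a degree or two can mimic a drug effect. Three sharp lines on top of the broad spectrum mean free probe, so wash again. Hepatocytes reduce nitroxides quickly, so label one sample at a time and keep the delay identical. If the signal fades, try 1 mM potassium ferricyanide in all samples.

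Measure the separation between the outermost peak and trough, called 2Amax, and the inner pair, 2Amin. An approximate order parameter is (Amax − Amin) divided by 26 G, with typical membranes giving around 0.6 to 0.7. Expect changes in 2Amax of a gauss or less, so use four to six independent cultures with paired vehicle controls. Include 5 mM methyl-β-cyclodextrin for 30 minutes as a positive control, and assay cholesterol, because uptake from serum can mask the statin's effect.

The probe also reaches internal membranes and lipid droplets. If you need the plasma membrane specifically, or the signal won't last, use isolated plasma membranes or TMA-DPH fluorescence anisotropy.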